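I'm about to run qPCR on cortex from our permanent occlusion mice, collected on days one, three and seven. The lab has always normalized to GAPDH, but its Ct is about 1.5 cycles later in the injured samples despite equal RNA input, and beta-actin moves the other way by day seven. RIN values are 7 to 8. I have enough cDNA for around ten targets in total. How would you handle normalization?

I'd drop both GAPDH and beta-actin and normalize to the geometric mean of two or three references validated in your own samples. A 1.5-cycle GAPDH shift would inflate apparent expression nearly threefold. Both changes are plausible as neurons die and glia and immune cells accumulate, and your RINs are fine.

- Screen Ppia, Hprt, Ywhaz, Tbp and Rpl13a on about three samples per condition and day, including controls. None is guaranteed stable after stroke.
- Choose using NormFinder or geNorm, but also plot raw Ct by group, since genes that drift together can look stable. Aim for group differences under about 0.5 cycles.
- If every candidate runs late in injured tissue, suspect RNA quantification or inhibition. Recheck input by fluorometry and run a dilution series, looking for 90 to 110% efficiency.
- Compare each day with its own shams if you have them, because contralateral cortex also responds.

Budget three references and seven targets, or two and eight if the pair agrees well. To pay for the screen, try diluting the cDNA 1:5 to 1:10 and using 10 µL reactions, checking first that your rarest target stays below about Ct 32.

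If nothing is stable, normalize to measured RNA input from a single reverse transcription batch, and treat changes under twofold cautiously.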